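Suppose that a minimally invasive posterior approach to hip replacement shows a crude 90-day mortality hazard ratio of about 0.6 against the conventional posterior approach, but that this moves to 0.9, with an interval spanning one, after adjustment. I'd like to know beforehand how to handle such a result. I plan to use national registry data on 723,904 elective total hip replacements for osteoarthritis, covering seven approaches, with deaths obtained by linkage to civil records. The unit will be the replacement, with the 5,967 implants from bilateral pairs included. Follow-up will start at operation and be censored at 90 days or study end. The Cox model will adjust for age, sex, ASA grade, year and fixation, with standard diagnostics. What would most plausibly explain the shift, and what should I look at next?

Counting replacements means that a patient who dies after simultaneous bilateral surgery contributes two deaths. However, those 5,967 implants are only 0.8% of the records, or about 3,000 people. At a rough 90-day mortality of 0.3–0.5%, that gives 10–15 duplicated deaths among two to four thousand, spread across seven approaches. The duplicates also appear in both the crude and adjusted models, so they are not a credible explanation for a move from 0.6 to 0.9.

The likely cause is confounding by patient selection. Minimally invasive surgery tends to be offered to younger, fitter people, and early mortality rises steeply with age and ASA grade. With mortality roughly doubling every seven or eight years of age, a group four or five years younger could produce most of that shift. Calendar year may contribute if the approach was used more in later, lower-mortality years.

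Next, tabulate age, sex, ASA grade, year and fixation by approach, along with the number of deaths. Then add the covariates one at a time, using the same records throughout, to see which move the estimate. I would expect age and ASA grade to do most of the work.

Report 0.9 with its interval as the main result. Most of the crude advantage reflects case mix, and there is no clear evidence of a mortality difference, although the interval may still allow a modest benefit.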